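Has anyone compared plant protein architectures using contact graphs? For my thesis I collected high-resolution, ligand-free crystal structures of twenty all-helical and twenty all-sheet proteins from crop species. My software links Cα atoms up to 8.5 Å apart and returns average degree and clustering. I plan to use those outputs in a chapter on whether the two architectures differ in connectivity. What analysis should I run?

Best answer: Helices and sheets give clearly different Cα graph averages only within a slim band of contact distances, around 5.5 Å. The likely reason is that helical turns form triangles there and sheets seldom do. Your 8.5 Å setting produces triangles everywhere, so you could wrongly conclude that the architectures are alike. Going down to 5.0 Å removes nearly all of them.

Rerun the software between those extremes, in tenths of an ångström from 5 to 6, without excluding adjacent residues. Record average degree (twice the edge count over the residue count) and average clustering (the fraction of each residue's neighbour pairs that are themselves linked, averaged over the protein). Feed both into a logistic regression for every setting. Let training families determine the setting, then measure helical and sheet accuracy on different families.

Expand to a few hundred proteins too, borrowing from other organisms if necessary, because twenty per group can look cleanly divided by luck. In the chapter, state which distances separate the groups, and tie any claim of similarity to the distances you examined.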